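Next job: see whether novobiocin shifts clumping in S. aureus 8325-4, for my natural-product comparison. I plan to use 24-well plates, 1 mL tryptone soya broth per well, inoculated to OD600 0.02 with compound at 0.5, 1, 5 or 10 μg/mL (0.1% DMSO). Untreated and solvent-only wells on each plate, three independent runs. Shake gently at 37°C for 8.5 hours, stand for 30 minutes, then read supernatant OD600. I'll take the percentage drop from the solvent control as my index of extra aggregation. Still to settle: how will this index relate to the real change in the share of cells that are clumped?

My final OD depends on how many cells grow and what fraction stays suspended, so the index tracks clumping only if total growth is similar between wells. Novobiocin inhibits GyrB, and susceptible S. aureus such as 8325-4 typically has an MIC of roughly 0.1 to 0.25 μg/mL. Even my lowest dose is probably above that, and I am adding it at inoculation.

Following the cells through, the controls should grow from 0.02 to an OD of roughly 1 or more, while treated wells stay near the inoculum. If the control supernatant reads 1.0 and a treated one reads 0.05, I would score 95% extra aggregation with no change in clumping at all. Those missing cells never existed, and my solvent controls cannot correct for that.

Cells could also stick to the plastic, and small clumps could stay suspended after 30 minutes. Both would blur the measurement, but much less than a twentyfold growth difference.

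I therefore expect an index near 90 to 100% at most or all doses, mainly reporting growth inhibition and revealing neither the size nor the direction of any clumping change. I should instead read each well's supernatant, then thoroughly disperse a matched well for total OD, and calculate the settled share as one minus supernatant OD divided by total OD. The planned doses will probably leave too little biomass for that ratio, so I will measure the MIC and work below it, or briefly expose already grown, density-matched suspensions, confirming clumps by microscopy.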